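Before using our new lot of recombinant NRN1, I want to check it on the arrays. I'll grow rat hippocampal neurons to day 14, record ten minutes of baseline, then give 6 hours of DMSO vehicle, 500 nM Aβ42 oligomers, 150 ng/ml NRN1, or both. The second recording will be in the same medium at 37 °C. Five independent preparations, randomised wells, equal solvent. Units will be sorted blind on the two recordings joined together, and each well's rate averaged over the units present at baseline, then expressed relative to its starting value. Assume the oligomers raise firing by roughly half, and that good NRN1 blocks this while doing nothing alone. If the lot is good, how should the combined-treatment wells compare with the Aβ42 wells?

I'll follow a spike from the neuron to the final ratio. It first has to reach an electrode and cross threshold. Wells differ in how many neurons they pick up, and recruiting or losing slow units could shift a mean without any change in excitability. Here, though, each well is its own reference and the units are fixed at baseline. Newly active cells stay out of the average, and those that fall silent stay in as zeros.

Next the spike must be assigned to its unit. It could be lost through waveform drift or overlap during bursts. Joint sorting keeps identities consistent, and six hours on the same array allows little movement. Overlap might trim the Aβ42 increase, but hiding it would require losing an extra third of all spikes, which is unlikely.

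Finally, the count becomes a rate divided by baseline. Dosing disturbance and ordinary drift carry into that ratio, but the medium and temperature are unchanged, and the vehicle wells show what remains.

With a good lot, I expect the combined wells to sit near vehicle and NRN1 alone, at about 1.0 times baseline against about 1.5 for Aβ42. That is roughly a third lower than the Aβ42 wells.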